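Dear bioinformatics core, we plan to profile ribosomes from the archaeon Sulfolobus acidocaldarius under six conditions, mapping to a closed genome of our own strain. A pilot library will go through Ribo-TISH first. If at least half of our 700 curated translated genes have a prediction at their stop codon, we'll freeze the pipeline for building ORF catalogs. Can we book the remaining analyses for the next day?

Strain differences from the reference often delay these projects, but your own closed genome removes that concern. The schedule depends more on your acceptance test, which checks where each item finishes without checking how much of it is there. A process that turns out partial products can clear such a test and go straight into production.

With bacterial libraries, Ribo-TISH mainly produces short calls inside genes, and those in frame necessarily finish at the gene's stop. We can only suspect the same for your archaeon. If it holds, the pilot could pass and all six catalogs would be full of truncated ORFs.

Please leave a few days after the pilot, and change the test, because stop agreement alone is no proof of gene recovery. We would run `bedtools intersect -u -s -f 0.7 -r` with your coding regions as the first file, so that each gene and its prediction must overlap by 70% of both lengths. Apply your one-half target to that result. We'll also run 0.01 and 0.9. If the three are close and the target is met, the batch can start. If they fall steeply, we'll use those days to inspect the failing loci and try another caller.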